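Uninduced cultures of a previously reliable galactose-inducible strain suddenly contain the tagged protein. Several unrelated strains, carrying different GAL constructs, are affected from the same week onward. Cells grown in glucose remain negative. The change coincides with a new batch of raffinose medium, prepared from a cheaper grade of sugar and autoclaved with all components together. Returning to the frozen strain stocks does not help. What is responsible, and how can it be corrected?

The new raffinose medium almost certainly contains free galactose. The likeliest source is contamination in the cheaper sugar, with breakdown during autoclaving a possible contributor, since raffinose contains a galactose unit and can hydrolyze when heated in acidic medium. GAL promoters are sensitive enough that even 1% contamination, giving 0.02% galactose in the culture, can cause clear expression. Glucose cultures stay negative because glucose represses these promoters, and the frozen stocks do not help because the strains are fine.

Discard the batch and return to the previous grade, or buy raffinose of at least 99% purity with low stated galactose and glucose. Make a 20% stock with gentle warming, pass it through a 0.2 µm filter, and add it to 2% after the autoclaved base has cooled. Check whether your recipe assumes the pentahydrate so that the concentration stays the same.

To identify the source, grow one affected strain overnight from a glucose plate in the suspect medium, in fresh base with filtered cheap raffinose, and in fresh base with filtered pure raffinose. Blot these alongside glucose and galactose controls. If filtered cheap raffinose still induces, the sugar is contaminated. If only the suspect batch induces, the preparation is responsible, through either autoclaving or accidental galactose carryover. If all three induce, check the base ingredients and shared stocks.

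While waiting for new sugar, you can pregrow in 3% glycerol with 2% lactate, although growth is slower and the strains must be able to respire. Adding about 0.1% glucose to raffinose can also suppress leakage, but it may delay induction and the protection ends once it is consumed.

Start fresh precultures, because the protein and the memory of induction can persist for several generations, and repeat any experiments since that week that relied on an uninduced baseline. In future, test each raffinose lot against the old one before it runs out.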